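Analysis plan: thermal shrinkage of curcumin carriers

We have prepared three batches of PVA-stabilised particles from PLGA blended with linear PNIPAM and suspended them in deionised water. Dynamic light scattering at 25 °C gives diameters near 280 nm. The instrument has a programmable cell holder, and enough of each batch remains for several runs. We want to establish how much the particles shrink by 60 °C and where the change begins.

Shrinkage will be estimated from direct temperature jumps. Uncrosslinked PNIPAM particles end up smaller when they cross their transition faster, and holding them hot in water does not remove the difference. A single slow scan could therefore make a batch capable of halving its diameter look nearly inert.

1. At a fixed concentration, we will take five readings at 25 °C.
2. We will heat without stopping to 60 °C at 10 °C/min or faster, logging the sample's actual rate.
3. After 30 seconds, or once drift ends, we will take five more readings.
4. We will cool to 25 °C, confirm that the distribution recovers, and complete three cycles.

The primary outcome is 100 × (1 − hot diameter/cold diameter), using volume means. Each value will carry its heating rate, medium and time since heating.

A separate run will locate the onset, using 1 °C steps from 30 to 36 °C, then 38, 40 and 60 °C. Its endpoint will not enter the shrinkage estimate. Any follow-up in saline will be read promptly beside a water control, because aggregation in salt can continue for hours.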